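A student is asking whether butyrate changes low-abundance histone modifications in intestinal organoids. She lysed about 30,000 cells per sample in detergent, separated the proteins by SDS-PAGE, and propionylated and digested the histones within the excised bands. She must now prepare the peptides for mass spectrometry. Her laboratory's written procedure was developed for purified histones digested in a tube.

1. She should label with 5% phenyl isocyanate (PIC) for 90 minutes at 37 °C. How is that reaction assembled?

She extracts with acetonitrile, omitting formic acid, concentrates the peptides, and makes them up to 10 µl in 100 mM triethylammonium bicarbonate, pH 8.5. In a fume hood, she adds 3 µl of freshly made 5% (v/v) PIC in acetonitrile.

2. Why should she depart from the customary hour with 1% stock?

Peptides recovered from gels react incompletely under those conditions. Each labeled peak loses signal to its unlabeled counterpart, and the rare modifications she cares about may disappear. The improved recipe raises both dose and time, so she cannot assume that waiting longer is enough.

3. How can she tell whether it helps?

Support comes from just one laboratory, so she should try both recipes on expendable gel bands. With N-terminal PIC (+119.0371 Da) set as variable, she compares the labeled share of total peak area for several abundant peptides. Unequal ionization makes this a relative measure.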